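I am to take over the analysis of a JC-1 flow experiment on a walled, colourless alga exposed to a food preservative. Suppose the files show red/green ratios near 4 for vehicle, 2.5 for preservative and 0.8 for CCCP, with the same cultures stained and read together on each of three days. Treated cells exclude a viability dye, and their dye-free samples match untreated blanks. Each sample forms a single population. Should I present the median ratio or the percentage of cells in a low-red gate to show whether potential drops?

The first thing I check is the CCCP tube against its vehicle, because either summary depends on that comparison. Here the ratio would fall from about 4 to 0.8 in the same cells and run, which is a clear response in the expected direction.

I look because CCCP can raise the JC-1 ratio in a strain of the walled alga *Prototheca wickerhamii*, for unknown reasons. With a rising, flat or absent control in a similar untested alga, I could not assign a direction. These files have a working control, intact treated cells and no fluorescence from the preservative. The conventional reading applies, and I have no reason to change probes or rework the staining.

That leaves an ordinary choice of summary. A gate is useful when cells divide into distinct high and low groups. With a single population sliding downward, the percentage would depend heavily on where I drew the boundary. The median describes that shift more directly.

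1. I will apply the same scatter and singlet gates to all samples, with consistent compensation within each run.
2. I will look over the red and green channels to confirm that the signals are on scale and above the dye-free background.
3. I will divide red by green for each cell and take the median for each tube.
4. I will divide each median by that day's vehicle median. With these figures, the preservative would sit at about 0.6 and CCCP at 0.2.
5. I will plot all three days, including the controls, and treat independent cultures as the replicates.

The ratio is not a linear voltage scale, so I will not translate its fall into a percentage of potential lost. I will present the median ratios and, if the days agree, conclude that the preservative lowers mitochondrial membrane potential.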